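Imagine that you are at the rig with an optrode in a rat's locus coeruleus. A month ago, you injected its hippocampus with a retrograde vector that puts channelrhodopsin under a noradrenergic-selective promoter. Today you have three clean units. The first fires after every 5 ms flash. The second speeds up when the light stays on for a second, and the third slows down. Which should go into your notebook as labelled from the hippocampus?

Count both the first and the second, and let the long pulse decide. You may have learned to demand an immediate spike, since a late one could come through a synapse. But stimulating these noradrenergic cells appears to quieten their untransduced neighbours, so that explanation is unlikely.

Why the delay, then? Treat the membrane as passive, and latency = −τ ln(1 − ΔV/(IR)). Take a time constant τ of 36 ms, a resistance R of 220 MΩ and a distance to threshold ΔV of 10 mV. A photocurrent I of 300 pA gets you there in 6 ms, while 60 pA needs 50 ms. Retrograde labelling tends to give small currents. Insist on speed, or file slow cells under ambiguous, and you lose something like a third to a half of those that light excites.

Here is what you do. Search with light so that you catch silent cells. Record two minutes of baseline, look for broad spikes, and pinch the opposite hindpaw, expecting a burst and then a pause. Next, give ten to twenty 1 s blue pulses at around 20 mW, waiting 15–20 s between them, or longer if firing has not recovered. Pair each pulse with the second before it. If counts rise consistently, a paired permutation test gives p < 0.01, and evoked spikes look like spontaneous ones, you have a tag. Pilot those settings, then stick to them.

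Flat or inhibited units, like our third, are untagged when their neighbours show that light arrived, though they may still project to the hippocampus. Save ambiguous for bad isolation, erratic responses or doubtful illumination. Finish with twenty pulses each at 5, 20, 100 and 200 ms, 3–5 s apart. Report latency, jitter and spike probability, but keep every tag.

The inhibition evidence comes from young rat slices, and experience elsewhere is mixed, so test this yourselves. Check that only dopamine β-hydroxylase-positive cells express the opsin, run opsin-free animals, and use collision tests when one cell's identity matters.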